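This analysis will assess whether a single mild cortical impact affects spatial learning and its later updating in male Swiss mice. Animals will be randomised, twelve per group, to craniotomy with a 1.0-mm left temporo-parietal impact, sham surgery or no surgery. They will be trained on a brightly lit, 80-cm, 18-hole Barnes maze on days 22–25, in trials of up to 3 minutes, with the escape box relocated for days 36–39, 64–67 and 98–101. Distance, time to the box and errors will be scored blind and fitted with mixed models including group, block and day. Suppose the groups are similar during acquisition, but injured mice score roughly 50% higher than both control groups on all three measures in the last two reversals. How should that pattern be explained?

Let's start with what the maze registers: how a mouse moves until it finds the box. Could altered activity give our pattern without any learning problem? A slow mouse would take longer without visiting more wrong holes, while a hyperactive one would cover more ground per second. Here distance and time both rise by about half, so average speed is roughly unchanged, and errors rise too. We are seeing extra searching. Normal acquisition and the agreement between sham and unoperated mice also argue against a motor or surgical effect.

Could poor sight mislead us? Swiss mice are albino, and some stocks carry retinal degeneration, so they may improve simply by checking successive holes. But randomisation should spread inherited blindness across groups, and if nobody used location, we would expect similar scores, with roughly eight or nine errors from serial searching. Injury-related visual loss would probably have shown up earlier.

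We should therefore read this as an injury-related impairment in learning new escape locations, apparent by about two months, with initial acquisition spared. The group-by-block interaction is the test. Visits to former locations and search paths can distinguish perseveration from less spatial searching. Because elapsed time and reversal number increase together, we cannot tell whether the injury progressed or accumulating interference exposed a stable deficit.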